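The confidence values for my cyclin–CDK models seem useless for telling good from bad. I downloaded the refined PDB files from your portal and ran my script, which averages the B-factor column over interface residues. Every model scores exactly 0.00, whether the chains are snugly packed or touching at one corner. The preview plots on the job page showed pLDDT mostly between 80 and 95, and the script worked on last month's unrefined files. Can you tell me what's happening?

The refinement step has almost certainly replaced the pLDDT values in the B-factor column with zeros. AlphaFold stores its confidence there, but refinement programs often don't carry it through. Your previews suggest that the original values are fine.

Open a refined file in a text editor and look at columns 61 to 66 of the ATOM lines. If they all read 0.00, download the unrefined models or confidence JSON files for the same job. You can score the unrefined models directly, or define the interface on the refined coordinates and look up each residue's original pLDDT. Check that chain IDs and numbering match, and match models by name, since ranks may have changed. If the originals are gone, you will need to rerun the prediction.

If the column holds sensible numbers, your script is probably selecting no residues and returning zero, perhaps because refinement renamed or merged the chains. Print the interface residue count, and make the script raise an error for an empty selection or an all-zero column.

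Once the values are back, use them alongside contact count and interchain predicted aligned error, or ipTM if available. Cyclins and CDKs fold confidently on their own, so even a corner contact can have high pLDDT. Superposing on a known complex, such as CDK2–cyclin A, is a quick further check.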